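Driving a process harder can help a competing process more than the intended one. I met this twice in today's reading.

When a copper enzyme that cuts cellulose stalls, fresh enzyme alone can restart it. Adding more of its reducing agent, ascorbate, at the same time can give less product, probably because the surplus generates peroxide that damages the new enzyme.

Similarly, heat ought to hurry the drug doxorubicin into surfactant vesicles, where a chemical gradient draws it inside. Yet hot loading traps less than loading at room temperature, probably because the gradient leaks away.

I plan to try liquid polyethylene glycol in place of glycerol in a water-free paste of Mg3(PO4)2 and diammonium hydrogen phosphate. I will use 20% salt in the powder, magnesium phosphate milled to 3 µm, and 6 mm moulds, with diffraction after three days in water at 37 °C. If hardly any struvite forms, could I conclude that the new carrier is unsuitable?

My grinding is another forceful setting with no milder one beside it. It corresponds to the extra ascorbate or the heat, while water entry is what might suffer, as the enzyme and gradient seem to. That is only a shared pattern, but if it holds, I could reject a good carrier for a failure caused by my powder. And whereas a bath can be turned down, my choice is fixed before mixing, so I need separate batches.

In glycerol, milling to this size brings no extra conversion and can replace nearly all the struvite with dittmarite, a lower hydrate, even in small specimens. Narrow pores and an early crust probably keep water out. For polyethylene glycol, this remains a suspicion.

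I will therefore test 13 µm and 3 µm powders in both carriers, at matched salt content and solids loading, and quantify both hydrates at three and seven days. If size is responsible, coarse powder should restore struvite. Should that paste inject poorly, I will try three parts coarse to one part fine.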